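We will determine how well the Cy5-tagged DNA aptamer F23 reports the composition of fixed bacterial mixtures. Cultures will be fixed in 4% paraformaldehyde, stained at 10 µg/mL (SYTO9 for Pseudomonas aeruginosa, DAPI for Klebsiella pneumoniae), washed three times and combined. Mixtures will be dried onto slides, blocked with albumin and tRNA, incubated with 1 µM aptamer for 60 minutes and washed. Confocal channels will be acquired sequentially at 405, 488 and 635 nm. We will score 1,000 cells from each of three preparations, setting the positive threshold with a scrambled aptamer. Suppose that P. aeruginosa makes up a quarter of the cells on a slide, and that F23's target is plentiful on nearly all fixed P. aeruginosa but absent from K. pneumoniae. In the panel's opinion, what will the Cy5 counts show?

The 635 nm channel responds to Cy5 retained on a cell. DAPI and SYTO9 are essentially unexcited at that wavelength, so sequential acquisition leaves little room for either to imitate the aptamer.

Because each species carries a different dye, it is fair to ask whether the dyes could create the selectivity by attracting or blocking DNA. After three washes, however, the remaining dye is mostly on nucleic acids inside the cells, while the aptamer is in large excess and tRNA competes for nonspecific binding. A dye would have to suppress nearly all binding to a plentiful target, or capture F23 far better than its scrambled version, and neither is likely. Without specific recognition, you would see F23 and the scrambled probe giving similar signals.

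The dyes are also noncovalent, so some fading and exchange between cells can occur during drying and incubation, particularly with SYTO9. That could blur your species assignments, but it would not move F23's target or change the Cy5-positive share of all cells. Check that the two colours remain distinct, and use transmitted light for the total so that faded cells are included.

The Cy5 counts should therefore show about a quarter of cells positive, or roughly 230 to 260 per 1,000, with counting scatter of about 14 either way. Nearly all P. aeruginosa should be positive, while K. pneumoniae should stay near the false-positive rate allowed by your scrambled threshold. F23 should report this mixture's composition well.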